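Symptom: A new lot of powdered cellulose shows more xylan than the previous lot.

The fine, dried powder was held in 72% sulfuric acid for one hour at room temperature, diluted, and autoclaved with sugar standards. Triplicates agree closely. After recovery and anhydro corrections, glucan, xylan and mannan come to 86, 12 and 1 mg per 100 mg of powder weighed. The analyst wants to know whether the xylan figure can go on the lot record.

Diagnosis: Hemicellulose can look too abundant when some cellulose never dissolves and results are expressed as shares of recovered sugar. This happens with certain coarse, agglomerated microcrystalline grades, even at ordinary crystallinity. The signs are a total well below the weighed mass and often a pellet after centrifugation. For those materials, ball-milling and a four-hour swell at room temperature are a reasonable starting point.

Here the figures are already expressed against the powder weighed, and 86 + 12 + 1 accounts for 99 mg in every 100. That total was measured without normalisation, so there is no room for a substantial amount of undissolved cellulose. Even if the last milligram were all glucan, xylan would remain 12% of dry mass. The hour was sufficient, as expected for a fine powder.

Action: Enter 12% xylan on the record, together with the 99% total and the replicate spread. Keep the one-hour procedure, since extra milling or swelling has essentially nothing to recover. Compare the value with the purchasing specification, and contact the supplier if it falls outside.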